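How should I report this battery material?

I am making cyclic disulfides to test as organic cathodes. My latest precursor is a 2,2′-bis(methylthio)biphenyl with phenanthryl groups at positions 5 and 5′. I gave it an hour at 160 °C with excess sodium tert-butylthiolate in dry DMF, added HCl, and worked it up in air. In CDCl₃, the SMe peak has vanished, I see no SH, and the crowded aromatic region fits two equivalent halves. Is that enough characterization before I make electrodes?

No, because nothing you have measured shows that two sulfurs remain. Under those conditions, a 2,2′-bis(methylthio)biaryl can lose one and give a dibenzothiophene as the main product, plausibly because a new aromatic ring forms. It would have the same symmetry and coupling pattern as your target, with no SMe or SH, but no S–S bond to cycle. I would treat it as the likeliest product and proceed as follows.

1. Establish the sulfur count, which matters most. Obtain a high-resolution mass spectrum with soft ionization. For a precursor of mass M, expect M − 28.031 for the dithiol, M − 30.047 for the disulfide, or M − 62.019 for the dibenzothiophene. A disulfide might lose sulfur during ionization, so add sulfur analysis if the peak could be a fragment.

2. Revisit the chemical shifts. The protons ortho to the central biaryl bond show only a small coupling, up to about 2 Hz. In a flat dibenzothiophene they become bay protons, expected around δ 8.6 with large aryl substituents. A twisted disulfide or dithiol should put them further upfield. Phenanthryl groups have their own downfield protons, so use two-dimensional NMR and similarly substituted references.

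3. Try borohydride on a small portion. Reduction to a thiol that can be reoxidized indicates a disulfide. A dibenzothiophene should come back unchanged.

4. For firm proof, build the suspected product from an existing ring. Brominate dibenzothiophene at positions 2 and 8, which correspond to your 5 and 5′, carry out a Miyaura borylation, and install the phenanthryl groups by Suzuki coupling. Then compare the spectra.

There is little precedent for this closure, and its mechanism, scope and temperature threshold are unknown, so your sample could still have both sulfurs. If it has only one, try less time or a lower temperature, and follow the sulfur count as you go.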